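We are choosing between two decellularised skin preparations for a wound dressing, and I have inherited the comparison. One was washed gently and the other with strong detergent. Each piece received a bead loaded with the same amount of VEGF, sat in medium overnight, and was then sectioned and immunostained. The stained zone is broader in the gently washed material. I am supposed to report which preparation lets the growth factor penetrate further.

An overnight picture could rank these backwards. If the harshly washed matrix empties its bead quickly, VEGF might penetrate well and wash away before fixation. Equal loading would not protect me from that. I have no direct evidence of it in these materials, but the beads offer a check.

So my first measurement is a thin shell just beneath each bead's surface, at one unsaturated exposure, with blank beads in the same material subtracted. I'll also set up both preparations side by side for fixation at one, two and four hours and overnight, then compare shell intensity across material and time.

For penetration, I'll average background-corrected signal in 10 µm rings to around 200 µm on a common scale. I'll calculate the area and fit log intensity against both distance and log distance, letting the residuals pick the model.

The ranking must come from times when the shells still agree. Rescaling by what remains in a spent bead cannot be trusted to recover its delivery history. If depleted overnight samples are all I get, I'll report that supply and penetration cannot be disentangled.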